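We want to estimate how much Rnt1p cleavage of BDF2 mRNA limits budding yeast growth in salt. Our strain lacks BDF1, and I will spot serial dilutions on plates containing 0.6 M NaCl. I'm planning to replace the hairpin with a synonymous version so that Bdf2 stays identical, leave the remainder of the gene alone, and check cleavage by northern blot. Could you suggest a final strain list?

Make your main test strain an in-frame deletion of four codons at the hairpin tip. Spot it beside the intact-hairpin parent, both lacking BDF1, and expect substantial rescue at 0.6 M NaCl.

The synonymous edit would look convincing on your blot, with no detectable cleavage product. However, it creates a 3′ splice site that the cell uses, and it rescues less than the deletion, likely because additional transcripts are spliced and degraded. Taken alone, its partial rescue may understate how much cleavage matters. Base your estimate on the deletion.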